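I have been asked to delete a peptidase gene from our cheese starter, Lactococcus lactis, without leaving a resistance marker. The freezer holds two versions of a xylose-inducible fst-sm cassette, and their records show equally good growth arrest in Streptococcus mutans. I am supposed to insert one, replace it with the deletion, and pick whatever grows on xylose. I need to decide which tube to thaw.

I should thaw both. Cassettes that match in one species can differ a thousandfold even in a close relative because of one repressor residue, and either could fail completely in Lactococcus. I will sequence each repressor, promoter, ribosome binding site, and toxin gene, then insert both versions separately at our starter's peptidase locus. For several clones of each, I will divide CFU/mL without xylose by CFU/mL with it. I want at least 1,000 and normal uninduced growth. A ratio near one means changing the variant, because nearly every colony I picked would be unedited.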